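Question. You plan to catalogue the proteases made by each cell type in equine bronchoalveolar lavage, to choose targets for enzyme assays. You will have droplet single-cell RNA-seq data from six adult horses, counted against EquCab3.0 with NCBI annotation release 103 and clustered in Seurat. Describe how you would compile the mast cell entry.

Model answer. Sorting genes by function means relying on names that an annotation has assigned, mostly automatically. A gene given another gene's valid name keeps its counts but lands in the wrong category, and searches for either its proper name or unnamed loci pass over it.

Here the catalogue would probably omit a leading assay target, because in this annotation tryptase (TPSAB1/TPSB2) appears to be labelled RET, the symbol of a receptor kinase.

I would therefore start from the cells. I would identify mast cells by MS4A2, FCER1A, LTC4S, HPGDS and GATA2, rank their markers by fold change, and examine surprising names, RET first. Its encoded protein should align with human tryptases, retain the catalytic histidine, aspartate and serine, and have about 275 residues, against about 1,100 for true RET. If so, I would enter it as "tryptase (annotated as RET)".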